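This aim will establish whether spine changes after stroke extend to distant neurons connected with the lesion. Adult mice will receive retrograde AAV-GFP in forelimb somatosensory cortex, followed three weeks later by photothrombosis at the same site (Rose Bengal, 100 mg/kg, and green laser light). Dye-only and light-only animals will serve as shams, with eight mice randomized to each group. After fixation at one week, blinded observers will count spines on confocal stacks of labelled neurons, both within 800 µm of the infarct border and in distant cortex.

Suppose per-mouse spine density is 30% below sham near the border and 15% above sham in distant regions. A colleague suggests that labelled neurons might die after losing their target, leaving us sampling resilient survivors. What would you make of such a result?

Selective survival could raise mean spine density without any neuron gaining spines. However, if density varies between neurons by roughly 20%, a 15% rise would require losing about the sparsest 40–45% of them. Such extensive, selective death within a week is unlikely in distant cortical neurons, which generally retain collaterals to other targets. Near the border, death is more plausible, but losing the most damaged cells would tend to understate the deficit. Labelled cell counts in the same sections would reveal any major depletion.

The treatments also have side effects. Injection, AAV and GFP can cause inflammation or alter spines, but shams share these exposures. Rose Bengal can be activated by room light, and the laser can heat cortex, but the respective shams cover both. GFP absorbs little green laser light, and the dose reaching distant cortex should be small, so selective photodamage there is improbable.

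The result therefore supports spine loss near the infarct and a real, smaller increase on distant neurons that projected to the lesioned site. Survivor bias is an unlikely explanation. Spine changes do extend to distant connected neurons at one week, although these counts cannot distinguish increased formation from reduced elimination.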